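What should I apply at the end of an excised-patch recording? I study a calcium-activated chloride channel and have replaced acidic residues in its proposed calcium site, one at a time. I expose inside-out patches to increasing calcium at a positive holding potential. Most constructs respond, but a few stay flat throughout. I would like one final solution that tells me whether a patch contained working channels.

An ion's potency on wildtype does not predict its potency once the binding site is mutated. Your final solution should therefore contain whichever activator the mutations affect least, however weak it normally is.

In TMEM16A, that is cadmium. It is roughly 1,000-fold weaker than calcium on wildtype, yet it opens mutants that ignore 10 mM calcium or strontium, without needing an introduced cysteine. Those two hard ions rely on the oxygen ligands you removed, so they can make a populated patch look empty.

For TMEM16A, finish each calcium series with about 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, without chelators. You need millimolar amounts, since 100 µM does very little. Confirm that the current washes out and that untransfected patches lack it.

A response to cadmium alone indicates openable channels with impaired calcium activation. Silence in both solutions settles nothing, especially after rundown. If yours is another channel, screen chemically varied ions on your worst mutants first, because cadmium blocks some channels.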